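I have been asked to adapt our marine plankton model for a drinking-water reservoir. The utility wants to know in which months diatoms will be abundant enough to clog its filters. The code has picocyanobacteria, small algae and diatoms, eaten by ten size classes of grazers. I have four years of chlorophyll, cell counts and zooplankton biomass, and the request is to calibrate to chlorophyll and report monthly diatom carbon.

The utility needs composition, and I could fit chlorophyll with entirely the wrong cells. So I should first see how grazing shuts down when food is scarce. If all ten grazers share one low-prey refuge, it probably overprotects the tiny cells that already compete best for nutrients. Diatoms could come last, and I would understate the clogging.

Before tuning anything, I'll give each grazer a feeding threshold T = 0.012·V^0.27 mmol C/m³, with V its volume in µm³. Small grazers can then keep cropping picocyanobacteria while larger algae accumulate.

I'll sum each grazer's preference-weighted prey as F, take X = max(F − T, 0), and divide the specific ingestion, gmax·X/(X + k)·(1 − exp(−ΛX)), among its prey. Here gmax is the maximum rate, k is the half-saturation constant and Λ = 1 m³/mmol C.

I also need otherwise identical runs with a coefficient of 0.025 and with a shared threshold. This scaling has thin support, all of it marine, so the reservoir's group biomass, seasonal succession and zooplankton-to-phytoplankton carbon ratio must decide whether it transfers.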